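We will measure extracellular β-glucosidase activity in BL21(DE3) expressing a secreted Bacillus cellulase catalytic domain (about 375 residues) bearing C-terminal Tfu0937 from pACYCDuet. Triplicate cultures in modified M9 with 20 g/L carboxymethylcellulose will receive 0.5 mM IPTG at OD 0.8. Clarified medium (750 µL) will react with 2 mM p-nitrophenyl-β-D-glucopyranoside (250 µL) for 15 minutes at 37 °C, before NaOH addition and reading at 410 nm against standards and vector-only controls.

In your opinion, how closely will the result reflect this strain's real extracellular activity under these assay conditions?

Let's start with what makes the color. Tfu0937 in the clarified medium releases p-nitrophenol, and NaOH stops the reaction and converts it to the yellow phenolate. The standards give us the amount, while the vector-only cultures account for medium color and the small host background.

We might worry that a 375-residue carrier hinders folding, substrate access or export. It could, but the fusion is the enzyme this strain actually makes. Even if the carrier halved its activity, the real extracellular activity and our reading would fall together. That would only mislead us if we claimed to measure free Tfu0937 or total enzyme production.

Next, we have 0.5 mM substrate after mixing, which may be below saturation, and sugars released from carboxymethylcellulose could compete with it. That matters for estimating maximal velocity, but we are asking about activity in this mixture. Could we run out of substrate? With an extinction coefficient of roughly 18,000 per molar per centimeter, an absorbance of 0.5 represents about 28 µM product. Allowing for as much as a twofold dilution on stopping, we have used only about 6 to 11%, so readings in that range should approximate the initial rate. We can dilute stronger samples.

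So we should expect the background-corrected result to reflect this strain's real extracellular β-glucosidase activity closely under these conditions. We divide the micromoles of p-nitrophenol formed by 15 minutes and 0.75 mL, and report units per milliliter of medium at 37 °C with 0.5 mM substrate.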